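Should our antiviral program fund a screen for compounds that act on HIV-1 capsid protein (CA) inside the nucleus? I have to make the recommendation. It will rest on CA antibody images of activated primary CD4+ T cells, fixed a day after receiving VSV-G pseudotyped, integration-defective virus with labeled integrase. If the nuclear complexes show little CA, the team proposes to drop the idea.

These are T cell nuclei, where CA can be plentiful yet barely stain. We could abandon a target that's really there. Antibodies need both PF74 and methanol to reach it efficiently, unlike in HeLa-derived cells, where either serves.

I'll request a 2-hour pulse of 15 µM PF74 after nuclear import, followed by fixation, permeabilization and a 10-minute extraction in ice-cold methanol. Evidence on capsid intactness, whereabouts or exposed DNA must come from cultures without PF74, which can alter each. My recommendation will wait for images made with both treatments.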